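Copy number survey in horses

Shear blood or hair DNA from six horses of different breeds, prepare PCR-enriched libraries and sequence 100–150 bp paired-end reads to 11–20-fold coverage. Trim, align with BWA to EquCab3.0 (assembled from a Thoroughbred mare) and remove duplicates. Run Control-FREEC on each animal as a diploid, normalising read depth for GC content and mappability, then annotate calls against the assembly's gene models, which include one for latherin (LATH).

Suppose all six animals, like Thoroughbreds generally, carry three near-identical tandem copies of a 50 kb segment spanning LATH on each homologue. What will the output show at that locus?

Expected result: Control-FREEC should report a gain of about 50 kb spanning LATH in all six horses, with an estimated copy number near six, even though the animals do not differ from one another or from a typical Thoroughbred.

Reasons: At first sight, horses with the same structure as the reference animal should appear copy-neutral. However, reads are compared with the assembled sequence, and near-identical tandem repeats of this size are easily collapsed during assembly. The reference mare presumably carried three copies per homologue, yet the annotation has only one LATH model. This points to the three copies having been merged into one.

Reads from all six copies in each horse will then align to that single segment. Its depth will be about three times the genome average, or roughly 33–60-fold against a background of 11–20-fold. Control-FREEC multiplies that ratio by the stated ploidy of two, giving about six. GC correction will not remove the excess, and mappability correction will treat the segment as unique because it occurs only once in the assembly. Duplicate removal will have little effect because the extra reads come from independent fragments. A threefold rise over 50 kb is far larger than the expected noise at this coverage.

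Interpretation: The estimate of six copies is about right, but the label "gain" reflects a deficient reference. It should not be reported as variation among breeds or as an expansion relative to Thoroughbreds.

Confirmation: Align the segment against EquCab3.0 to check that the other two copies are not simply unannotated. If all three were assembled, the region would instead appear neutral or be masked for low mappability. Also run the reference mare's own reads through the pipeline, since the same gain in her would confirm the collapse. Use her depth as the baseline when comparing animals at this locus.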